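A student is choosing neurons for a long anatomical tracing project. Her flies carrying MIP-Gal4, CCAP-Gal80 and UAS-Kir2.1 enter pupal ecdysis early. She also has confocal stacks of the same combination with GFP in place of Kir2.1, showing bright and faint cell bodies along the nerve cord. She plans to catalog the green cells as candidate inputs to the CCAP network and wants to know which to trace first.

The catalog depends on why a cell turns green. GFP appears wherever some Gal4 escapes Gal80. That happens both in cells with no Gal80 and in cells with too little. Hence:

Green cells = intended targets + incompletely protected CCAP cells.

With MIP-Gal4 and CCAP-Gal80, the second group includes the neurons in abdominal neuromeres 1–4 that initiate ecdysis. She could therefore trace members of the CCAP network as its outside inputs. Early ecdysis is no safeguard, since it occurs despite this leak.

Shrinking that group requires a promoter that suppresses better in the same cells, and any co-expressed gene is a candidate. Here Burs-Gal80 and Pburs-Gal80 do so, judging from qualitative larval staining.

She should cross each to MIP-Gal4 with UAS-mCD8-GFP, stain for GFP and CCAP at pupal ecdysis, and confirm suppression segment by segment. CCAP/MIP cells in neuromeres 8–9 lack bursicon, so they should stay green and must be listed separately. She should then repeat the Kir2.1 timing with each line, including parental and no-Gal80 controls. If the acceleration persists, she should trace GFP-positive, CCAP-negative cells first.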